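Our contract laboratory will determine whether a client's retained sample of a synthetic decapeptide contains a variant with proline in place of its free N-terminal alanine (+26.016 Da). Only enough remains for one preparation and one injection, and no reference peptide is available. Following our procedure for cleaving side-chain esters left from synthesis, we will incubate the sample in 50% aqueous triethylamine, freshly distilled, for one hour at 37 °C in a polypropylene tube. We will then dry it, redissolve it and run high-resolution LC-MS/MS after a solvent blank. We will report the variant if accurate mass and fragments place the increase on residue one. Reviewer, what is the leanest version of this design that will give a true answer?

We have one injection and no standard, so we need to know whether anything besides proline could put 26.016 Da on residue one. The difference is C2H2, which is also exactly what a free amine gains by condensing with acetaldehyde and losing water. Better mass accuracy cannot separate identical formulas, and the fragments would place both changes on the same residue. Even the immonium ion at m/z 70.065 could come from either.

Could we be supplying acetaldehyde? Polypropylene may shed additives, but these generally appear as unrelated ions, and clean water and LC solvents are minor sources. Triethylamine is different, because oxidation of its ethyl groups yields acetaldehyde. Fresh distillation lowers the starting burden, but does not prevent more forming during a warm hour in air. With the amine in enormous excess, a trace would suffice, and the basic solution leaves the N terminus unprotonated and reactive. Drying then favours condensation, and the product can cyclise to an imidazolidinone that survives chromatography.

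Our solvent blank would catch carryover, but it contains no peptide to modify, so it would look clean either way. Nor could we assign a second peak by retention time without a reference. We could thus consume the sample and report a variant of our own making.

So what does the incubation buy us? It removes side-chain esters, but neither alanine nor proline can carry one. Any esters elsewhere would merely divide the signal among predictable masses, and the fragments would still let us read residue one. The step adds ambiguity without helping to answer the client's question.

We should omit the triethylamine incubation and drying, dissolve the sample directly in fresh LC-MS solvent, and inject after the blank, including esterified forms in the search. The artefact is a risk rather than a certainty, but we could not recognise it afterwards. If mass and fragments then place the increase on residue one, we can report the proline variant with good confidence, as an assignment made without a reference standard.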